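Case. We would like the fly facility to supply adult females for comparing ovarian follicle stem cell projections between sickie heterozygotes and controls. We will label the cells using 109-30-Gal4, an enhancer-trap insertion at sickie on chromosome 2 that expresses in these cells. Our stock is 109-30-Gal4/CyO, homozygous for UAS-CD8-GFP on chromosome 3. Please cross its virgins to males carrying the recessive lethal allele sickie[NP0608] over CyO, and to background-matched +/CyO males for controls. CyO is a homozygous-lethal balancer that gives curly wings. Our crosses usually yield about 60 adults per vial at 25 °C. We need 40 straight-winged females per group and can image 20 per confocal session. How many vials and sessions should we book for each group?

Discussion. Let's start with the ordinary arithmetic. CyO homozygotes die, so a third of the survivors have straight wings, and half of those are female. Sixty adults give ten useful females, which suggests four vials and two sessions per group, or five vials with some margin.

But look at what those females carry. Controls have the driver over a wild-type chromosome. Experimental flies have the driver over NP0608, and the driver is itself inserted at sickie. If it disrupts the gene, your intended heterozygotes have no intact copy, and your controls are the real heterozygotes.

Might the insertion be harmless? Certainly, since many enhancer traps are. However, yours is kept over CyO while the reporter is homozygous. Healthy driver homozygotes would tend to displace the balancer over generations, so its persistence hints at lethality or sterility. That could come from another mutation on the chromosome, which makes failure to complement a serious risk, though unproven.

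If the combination is lethal, the yield falls from ten per vial to zero, and extra vials achieve nothing. At a quarter of normal survival, you would need around sixteen vials and would be imaging unusual survivors with both copies affected. Curly siblings cannot substitute, because they inherit either the driver or NP0608, never both. The reporter raises no such difficulty, as every daughter gets one copy.

A small cross would settle viability in about two weeks. Two vials should give around 40 straight-winged flies among 120 adults, so absence or a severe shortage would be obvious. Yet normal survival would not show that sickie works normally in follicle stem cells. I also know the NP collection consists of Gal4 insertions, so that group could have brighter labelling and apparently longer projections. Even a successful pilot therefore leaves the comparison doubtful, and I am confident that changing drivers is the better investment.

Book nothing for these crosses. Use a follicle stem cell driver located away from sickie, with a sickie loss-of-function allele lacking Gal4. With the same balancer arrangement, request five vials and two sessions per group.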